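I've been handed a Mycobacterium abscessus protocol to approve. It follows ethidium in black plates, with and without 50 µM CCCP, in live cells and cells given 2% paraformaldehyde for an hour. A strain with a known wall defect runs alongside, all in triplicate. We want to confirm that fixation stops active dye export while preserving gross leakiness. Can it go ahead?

CCCP paired with ethidium makes me pause, because a response from one molecule is so easily taken as a promise about another. A dose that raises this dye can leave linezolid unchanged, nobody knows why, and so draw attention away from a proton-driven candidate that genetics supports.

That mistake requires extending the CCCP result to a second substrate. Am I doing so? This run asks only what fixation does to dye handling. Ethidium does respond to 50 µM CCCP in this species, and an hour in 2% paraformaldehyde is the appropriate treatment for that readout. These are the conditions in which the check works.

I'll approve it as written. Fixation passes if CCCP raises ethidium only in live cells and the wall defect raises it in both live and fixed cells.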